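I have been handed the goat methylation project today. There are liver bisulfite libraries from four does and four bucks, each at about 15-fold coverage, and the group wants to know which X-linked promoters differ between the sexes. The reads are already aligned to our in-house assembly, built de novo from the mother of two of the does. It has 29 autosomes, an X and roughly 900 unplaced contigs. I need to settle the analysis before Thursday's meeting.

My first question is whether a promoter labelled X could really be on the Y. That happens when a male is sequenced and his Y fragments get joined to other chromosomes, which a list of chromosome names would never reveal. In that case I would compare female and male depth window by window before filtering anything.

This reference comes from a doe, though. Her DNA supplied no Y, so I have no reason to hunt for male-only blocks in it, and I will use the coordinates as they stand.

I will check bisulfite conversion, remove duplicates and ambiguous alignments, and keep CpGs that are adequately covered in both sexes. Bucks should have about half the depth over X-specific sequence, so my minimum coverage must not be too strict. Next I will sum the counts by promoter for each goat, test for sex differences with animals as replicates, and correct for multiple testing.

I will report X separately from the autosomes, remembering that each female value averages an active and an inactive copy.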